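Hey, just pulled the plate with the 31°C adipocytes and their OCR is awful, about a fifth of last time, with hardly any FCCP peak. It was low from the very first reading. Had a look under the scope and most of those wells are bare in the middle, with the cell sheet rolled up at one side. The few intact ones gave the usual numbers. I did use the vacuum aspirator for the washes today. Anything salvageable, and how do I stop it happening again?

The cell sheets peeled off, almost certainly during aspiration, so the probes were reading bare plastic. The intact wells giving normal numbers suggests your cells and drugs are fine.

Keep those wells, choosing them by appearance rather than OCR, and photograph the plate to document the exclusions. They're usable if you have about three or more per group with matching controls, but otherwise treat the run as a pilot. Normalizing won't rescue the peeled wells, because the rolled-up cells still contribute protein or DNA while sitting outside the measured area.

Next time, wash with a hand pipette, keeping the tip against the wall and leaving about 20 to 30 µL in a 96-well plate, or 50 to 100 µL in a 24-well. Add warm medium slowly down the side. Two gentle exchanges are usually enough. Check under the scope before washing and again before loading, so you can save the cartridge if they've gone.

If the edges are lifting before you touch them, coat with collagen or fibronectin, seed a little lighter, or assay a day or two earlier, since lipid-laden cells are buoyant and poorly anchored. Treat the controls identically. If they still peel, differentiate in a dish and replate onto a coated assay plate a couple of days before the run.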